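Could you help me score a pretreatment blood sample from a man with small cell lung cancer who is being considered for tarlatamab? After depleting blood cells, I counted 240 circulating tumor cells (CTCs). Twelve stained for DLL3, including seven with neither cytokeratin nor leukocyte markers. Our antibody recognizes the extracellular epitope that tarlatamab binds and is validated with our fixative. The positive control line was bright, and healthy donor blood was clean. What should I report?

Score this sample in the usual way and report it as DLL3-low.

A negative stain needs extra work when the antibody recognizes DLL3's cytoplasmic tail. Limited evidence suggests that altered splicing can spoil that epitope while the tumor still responds to tarlatamab, and control lines cannot reveal this. Such a result is reported as "cytoplasmic epitope not detected" until the extracellular domain and transcript have been tested. Your antibody shares the drug's epitope, so a changed tail would not hide the binding site from it. You need neither a second stain nor tail sequencing.

1. Keep the positivity threshold based on healthy donor background. Your controls and fixation validation support accepting the run.

2. Keep the seven DLL3-only cells in both the numerator and the denominator. DLL3-positive CTCs often lack epithelial staining, and enrichment by depletion allows you to recover them.

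3. Divide positive CTCs by all CTCs. Here, 12 divided by 240 gives 5%.

4. Compare that fraction with the cutoff validated for your antibody. The provisional value of 25% rests on little evidence and needs revalidation when the antibody changes, although your sample falls well below it.

5. Write: "The extracellular DLL3 epitope bound by tarlatamab was detected on 12 of 240 CTCs (5%), consistent with low expression in the sampled cells."

Tell the oncologist that a low score is unfavorable on average. The ordinary limits still apply, because expression below your detection limit would be missed and a blood draw may not represent every tumor site. The score should inform the treatment decision alongside the clinical picture, and it should not exclude him by itself.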